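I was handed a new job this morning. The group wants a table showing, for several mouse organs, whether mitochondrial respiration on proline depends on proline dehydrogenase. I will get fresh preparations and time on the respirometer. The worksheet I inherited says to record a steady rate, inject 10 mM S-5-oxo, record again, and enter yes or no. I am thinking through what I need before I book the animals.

A quick pass would put a false "no" beside kidney. Its mitochondria barely respond to that dose of S-5-oxo although they use the enzyme, while liver responds and would make me think all was well. I need tetrahydro-2-furoic acid (THFA), which inhibits both. For every organ I will hold proline at 5 mM and ADP at 2 mM, step THFA through 2, 5 and 10 mM, and verify enzyme inhibition in permeabilized samples. No organ gets a "no" just because S-5-oxo did nothing.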